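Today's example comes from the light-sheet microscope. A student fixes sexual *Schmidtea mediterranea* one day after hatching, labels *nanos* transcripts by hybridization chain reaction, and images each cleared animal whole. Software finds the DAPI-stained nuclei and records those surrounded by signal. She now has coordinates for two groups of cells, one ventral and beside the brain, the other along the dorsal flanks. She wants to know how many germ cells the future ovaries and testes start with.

Each coordinate arises because a cell contains *nanos* RNA, whatever kind of cell it is. Beside the hatchling brain, roughly three in five such cells lack *piwi-1*, which germ cells express, and are probably somatic. Her female total will therefore be about 2.5 times too high. Better optics cannot help, because the transcript really is there. Her male total stands, since dorsolateral *nanos* cells express both genes.

So what should she do? She should stain for *nanos* and *piwi-1* in separate channels and count nuclei surrounded by both within a single optical plane. Projections would let neighboring neoblasts lend their *piwi-1* signal. Before rejecting any cell, she should confirm that neoblasts at that depth stain clearly. The rejected cells go in their own tally.

You might suggest switching to *klf4l*, but that loses nearly half the female germ cells.

These proportions rest on limited evidence, so she should check them in her own animals. Until then, she can multiply her female counts by 0.4 and call them estimates.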